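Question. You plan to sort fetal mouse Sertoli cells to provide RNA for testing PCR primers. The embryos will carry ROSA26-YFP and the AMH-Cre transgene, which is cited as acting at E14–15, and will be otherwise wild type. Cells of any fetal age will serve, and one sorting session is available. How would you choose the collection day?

Model answer. The schedule will rest on a published date. Such dates record when a change was seen, so it may have begun well before. This driver can label essentially all Sertoli cells by E12.5, and a targeted protein can vanish about a day later. Anyone documenting onset would therefore need samples from before E12.5.

Here, however, the only requirement is that cells are fluorescent on the day. Excision is permanent, so a cell labeled early is still labeled later, and it supplies equally useful RNA.

Choose a day comfortably after the cited window, such as E16.5, with no earlier series. Laboratories report mixed timings, so check that your own cells are fluorescent during the ordinary gate setting against a Cre-negative littermate. Then collect the YFP-positive population.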